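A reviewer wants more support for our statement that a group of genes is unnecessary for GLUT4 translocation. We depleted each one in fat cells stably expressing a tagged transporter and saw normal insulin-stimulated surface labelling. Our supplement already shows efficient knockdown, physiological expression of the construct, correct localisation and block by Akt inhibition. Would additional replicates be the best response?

More replicates would not help if your construct is insensitive to knockdowns, which those controls leave possible. Retest the genes on endogenous surface GLUT4 in cells without it. Alongside, give both lines a panel of around ten proven regulators, confirm matching depletion, and co-stain surface transferrin receptor. Calculate knockdown-to-control ratios and regress the tagged line's values on the parent's for each cargo. A GLUT4 slope near one, with scatter explained by noise, supports your assay. Agreement for the receptor alone points to reporter false negatives. Meanwhile, restrict your claim to the tagged transporter.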